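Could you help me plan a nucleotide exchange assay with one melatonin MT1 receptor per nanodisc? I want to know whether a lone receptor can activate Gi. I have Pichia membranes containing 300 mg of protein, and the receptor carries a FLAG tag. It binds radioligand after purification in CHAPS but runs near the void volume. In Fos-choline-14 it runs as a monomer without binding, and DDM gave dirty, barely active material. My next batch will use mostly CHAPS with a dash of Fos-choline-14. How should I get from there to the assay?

First reverse your proportions: **extract with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v), then purify in 0.1% of each.** A mixture dominated by CHAPS brings back oligomers. Those could enter your discs together, so a good exchange signal would say nothing about a lone receptor. CHAPS protects binding well below its own micelle threshold of roughly 0.5%, since it joins the micelles that Fos-choline-14 forms.

Make all purification buffers with 50 mM HEPES at pH 7.4, 500 mM NaCl, 1 µM D600 and one part cholesteryl hemisuccinate per ten parts detergent by weight. Suspend your membranes in 150 mL of extraction mixture, giving 2 mg/mL, with 1 mM PMSF. After five minutes at room temperature, spin for 45 minutes at 100,000 × g. Follow with anti-FLAG and size-exclusion chromatography, without tapering Fos-choline-14 any further. Budget for roughly half a milligram of receptor.

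Before making discs, confirm by negative stain that the monomer pool contains particles of the right size. Uniform appearance is insufficient. Also measure saturation binding on an aliquot diluted into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate, using gamma globulin and PEG precipitation followed by filtration. The apparent active fraction is Bmax (pmol/mg) × mass (kDa) / 1,000,000. Expect around a tenth, and plan your assay amounts accordingly. Few mixtures have been explored, so if binding disappoints, vary CHAPS alone and take the least that keeps the monomers binding.

Use mammalian membranes as your affinity reference, because yeast membranes often give values ten- to a hundredfold weaker.

Finally, reconstitute with excess scaffold and lipid to favor single occupancy, and recover the loaded discs through the tag. Verify occupancy, add Gi, and compare agonist-bound, ligand-free and empty discs. Agonist-bound MT1 should accelerate exchange roughly tenfold over empty discs.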